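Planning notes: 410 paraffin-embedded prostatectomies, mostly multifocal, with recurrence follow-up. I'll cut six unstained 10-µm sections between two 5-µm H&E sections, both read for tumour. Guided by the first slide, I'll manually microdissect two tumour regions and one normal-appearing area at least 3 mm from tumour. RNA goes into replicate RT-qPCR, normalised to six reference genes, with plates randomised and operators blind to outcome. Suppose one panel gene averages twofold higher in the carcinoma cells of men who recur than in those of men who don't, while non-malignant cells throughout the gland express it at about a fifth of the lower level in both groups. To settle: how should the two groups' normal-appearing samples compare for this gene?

The transcript starts at a relative level of 1 in non-malignant cells, 5 in carcinoma from men who do not recur, and 10 in carcinoma from men who do. A difference between the normal-appearing samples therefore requires either tumour RNA to enter the tube or processing to treat the groups differently.

Fixation cross-links RNA within its cells, so it will not migrate across 3 mm of tissue. It also fragments RNA, and some stays behind during extraction. Those losses should be broadly similar between groups and largely corrected by the six reference genes. Reverse transcription and amplification on randomised plates add scatter without favouring either outcome.

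The more serious possibility arises at dissection, since a multifocal gland could hide carcinoma in the chosen area. If tumour supplied a fraction f of the RNA in both groups, the ratio between them would be (1 + 9f)/(1 + 4f). That gives about 1.05 at 1% contamination, 1.2 at 5% and 1.4 at 10%. Greater contamination in men who recur would increase it, but an appreciable difference still needs tumour to contribute around a percent or more across the cohort.

That is unlikely here. The dissected sections span only 60 µm, about the width of one or two small malignant glands, and the H&E sections on both sides are read. A focus large enough to matter would almost always appear on one of them. The 3 mm margin comfortably exceeds ordinary alignment and scraping errors, while stray flakes should contribute very little with a clean blade for each region.

The normal-appearing samples should therefore show essentially the same expression in both groups, at about a fifth of the level in non-recurrent carcinoma cells. The difference should be confined to the tumour samples, where admixed stroma may bring it slightly below twofold.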